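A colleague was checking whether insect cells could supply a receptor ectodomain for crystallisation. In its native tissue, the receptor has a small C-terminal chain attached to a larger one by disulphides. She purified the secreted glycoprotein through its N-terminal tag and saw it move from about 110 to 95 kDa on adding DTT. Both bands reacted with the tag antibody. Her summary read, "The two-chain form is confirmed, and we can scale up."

The summary goes beyond the evidence. Faster migration after reduction suggests a departing chain, but even a shift of the expected size can occur without one. Secreted, truncated α2δ-1, for example, can drop by roughly 20 kDa on a gel while remaining mostly a single chain. Her blot cannot decide the matter, because an N-terminal tag stays on the large species in both cases.

Before scaling up, she should calculate the small chain's mass and probe reduced and unreduced lanes with an antibody against that chain, on a gel that retains it. She should also obtain intact masses of desalted aliquots with and without DTT. These must be compared with each other, as the sequence omits glycan mass.

Cleavage predicts that the large species loses both the epitope and the small chain's mass. Retention of both indicates mostly uncleaved material. Conflicting answers call for another reduction under denaturing conditions, and neither test yields an exact fraction. Her receptor may well be processed, since α2δ-1 cannot predict another protein in another host.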